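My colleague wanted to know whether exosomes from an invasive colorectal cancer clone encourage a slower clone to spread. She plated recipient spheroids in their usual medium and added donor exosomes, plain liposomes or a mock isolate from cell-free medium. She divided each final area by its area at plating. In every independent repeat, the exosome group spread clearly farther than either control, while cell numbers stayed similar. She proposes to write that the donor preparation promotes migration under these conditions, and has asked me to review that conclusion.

Her conclusion is sound, and the design is sufficient for it.

The usual worry about simply adding exosomes is a false negative. Recipients make vesicles of their own, and culture media often contain strong growth factors, so the cells may have no room to respond further. When that is possible, it pays to reduce their secretion with a tolerated dose of GW4869 and see whether donor exosomes bring migration back. Here the treated spheroids already outspread both controls in every repeat. They evidently had room to respond, and there is no hidden effect for an inhibitor to uncover before she can make her claim.

She should finish the analysis as planned. That means averaging the normalised areas by treatment within each experiment, calculating the paired differences from each control, and reporting those with confidence intervals across experiments. The mock isolate addresses material carried over from the medium, and the similar cell numbers argue against growth as the explanation. Her wording rightly makes no claim that only this donor's exosomes are active, so it can stand.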